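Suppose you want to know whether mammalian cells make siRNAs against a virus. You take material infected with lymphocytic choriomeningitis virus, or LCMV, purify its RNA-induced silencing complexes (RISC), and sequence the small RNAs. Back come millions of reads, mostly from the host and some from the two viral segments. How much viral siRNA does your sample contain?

Tally separately every read that starts at a viral segment terminus with a non-templated 5′ G. These abundant RNAs probably come from mRNA ends, appear largely independent of Dicer, and survive RISC purification. They peak at 20 nt, but longer relatives spill into the 21–23-nt window, so counting by size can overestimate siRNAs.

To see them, align locally to host plus complete viral segments, accepting up to three soft-clipped bases and including those in read length. End-to-end alignment loses these reads or treats the G as a mismatch. Count multimappers once. Inspect all four ends, remembering that reverse-strand records show a trailing C and that your reference may already contain the extra base.

Keep the other terminal reads, because likely siRNAs concentrate there too. Divide unflagged 21–23-nt viral reads by host miRNA reads and multiply by a million. The inflation is unquantified and the filter may remove real siRNAs, so repeat with flagged reads restored. Without a peak near 22 nt on both strands, report only candidate siRNA-sized reads.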